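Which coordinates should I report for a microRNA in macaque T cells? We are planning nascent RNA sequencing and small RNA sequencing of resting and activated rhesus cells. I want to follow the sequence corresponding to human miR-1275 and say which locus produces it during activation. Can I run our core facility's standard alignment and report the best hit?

Start by searching the most complete macaque assembly available, including its ribosomal DNA (rDNA), with the mature sequence. Regard each match as a candidate. The rDNA stretch matching miR-1275 is transcribed in macaque T cells, and an incomplete reference or an rRNA filter can hide it.

Align your raw reads against rDNA and any annotated locus together, with that filter disabled and multimappers kept. Look for nascent transcript ends matching the microRNA. A best hit is uninformative when the read lies wholly within shared sequence, so distinguish loci using reads that extend outside it.

Transcription doesn't establish production of mature microRNA. Findings vary among labs, and in human MCF-7 cells, removing the annotated gene wipes out the miR-1275 RT-qPCR signal. Check your macaque cells directly: a source claim needs a sequence-confirmed deletion followed by measurement of mature RNA against unedited cells, with a spike-in and blank. With sequencing alone, report abundance by mature sequence and list the loci as candidate sources.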